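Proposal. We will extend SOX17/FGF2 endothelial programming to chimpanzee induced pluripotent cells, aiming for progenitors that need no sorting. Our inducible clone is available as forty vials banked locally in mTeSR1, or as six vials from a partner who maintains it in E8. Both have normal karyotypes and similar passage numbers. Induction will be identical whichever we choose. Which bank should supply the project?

Review. These sources share a genotype but have lived differently, and a uniform procedure need not erase that. Acinetobacter bacteria from still and shaken starters make different amounts of biofilm even when diluted alike. Here the banks are the starters, and poor conversion inherited from one could be misreported as a species difference.

I favour the partner's vials. In human embryonic cells, several passages in albumin-free E8 give about 90% CD31+CD34+ cells, versus roughly 50–65% without adaptation. The cause is unknown and the evidence covers one line, so a benefit in chimpanzee cells needs checking. Thaw one partner vial, split it between E8 and mTeSR1 for three passages, then induce and stain together. Build the working bank in E8 if its advantage holds.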